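"Albumin carries it" is the quick conclusion when a lipid-linked oligonucleotide drug emerges from a sizing column in plasma's albumin-sized fraction. Yet the peak can persist in plasma without albumin, possibly because other proteins of similar size bind the drug. Selectively removing candidates is the way to test this.

In general, one measured property cannot tell apart the things that share it, and the familiar candidate tends to be credited with the whole signal.

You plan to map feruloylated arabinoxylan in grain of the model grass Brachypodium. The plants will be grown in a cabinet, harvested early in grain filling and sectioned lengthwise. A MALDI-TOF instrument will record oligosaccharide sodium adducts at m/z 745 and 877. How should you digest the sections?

Again, a single position is being asked to establish identity.

| Role | Plasma | Grain |
|---|---|---|
| Measurement | Elution position | Mass-to-charge ratio |
| Assumed source | Albumin | Feruloylated oligomers |
| Possible rival | Similar-sized protein | M+2 isotopes of acetylated oligomers at 743 and 875 |
| Test | Deplete a protein | Remove acetyl groups |

In young wheat, heavy acetylation makes these isotopes mask the weak feruloylated peaks after xylanase alone. Suspect the same in Brachypodium, where acetyl-rich tissue could then be mistaken for ferulate-rich tissue.

Digest with xylanase plus acetylxylan esterase to expose the true signal. Avoid alkali, which also removes ferulate, and test the esterase on a feruloylated standard. Give a neighbouring section xylanase only, since 42 Da ladders there will reveal whether acetylation is present. Use enough esterase to erase those ladders, and trust 745 and 877 only if they outlast 743 and 875.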